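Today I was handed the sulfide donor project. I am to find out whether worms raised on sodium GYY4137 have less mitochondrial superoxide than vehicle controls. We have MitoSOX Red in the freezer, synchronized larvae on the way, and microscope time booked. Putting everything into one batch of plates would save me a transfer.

But would a dark worm mean anything? GYY4137 at 100 µM can quench 10 µM MitoSOX on agar, so I could mistake lost probe for lost superoxide. That rests on little evidence, so I'll compare wormless plates first. I'll also read dye with and without donor in buffer containing xanthine and xanthine oxidase, subtracting matching blanks. A repeatable loss means they can't be used together. Meanwhile, I'll pilot the extra transfer: treat without dye, wash three times in M9, then stain briefly on donor-free plates. Any decrease will still need independent confirmation.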